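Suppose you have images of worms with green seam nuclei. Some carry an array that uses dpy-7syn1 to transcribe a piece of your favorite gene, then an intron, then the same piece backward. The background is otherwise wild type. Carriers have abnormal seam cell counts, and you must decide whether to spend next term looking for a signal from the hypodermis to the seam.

You might dismiss that idea, reasoning that RNAi spreads and the seam simply lost the gene too. But this hairpin design can silence the hypodermis without visibly affecting seam GFP, so a hypodermal role is your working hypothesis. The promoter matters, because native dpy-7 is weakly active in dividing seam cells. Before committing, express a GFP hairpin from dpy-7syn1 and image reporters in both tissues at exposures fixed on non-carrier siblings. Do check, since findings on spread differ among labs. A dark hypodermis beside a bright seam supports going ahead, although modest seam knockdown remains possible.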